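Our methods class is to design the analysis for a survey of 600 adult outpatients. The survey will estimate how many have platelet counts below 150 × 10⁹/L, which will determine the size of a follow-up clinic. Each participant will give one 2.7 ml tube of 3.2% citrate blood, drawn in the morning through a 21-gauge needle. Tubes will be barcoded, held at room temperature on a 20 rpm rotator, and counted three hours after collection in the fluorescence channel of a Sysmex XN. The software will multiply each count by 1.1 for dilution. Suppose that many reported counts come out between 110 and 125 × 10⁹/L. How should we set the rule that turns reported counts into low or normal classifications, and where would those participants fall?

The straightforward rule calls any reported count below 150 × 10⁹/L low, which would include everyone at 110 to 125. It assumes that citrate counts multiplied by 1.1 equal the promptly measured EDTA counts on which the threshold rests.

The dilution arithmetic is sound, since nine parts blood to one part citrate requires 10/9, or about 1.11. Fluorescence counting largely removes interference from red cell fragments and large platelets, morning collection limits diurnal variation, and the needle is appropriate.

None of this ensures that platelets remain separate for three hours. Citrate leaves some free calcium and suppresses aggregation less completely than EDTA, so counts can fall during storage. Continuous rotation prevents settling but might encourage clumping. The fluorescence channel cannot recover individual platelets from aggregates, and small clumps may escape flagging. A shared loss would shift the whole distribution while instrument controls looked normal.

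The size of that loss decides the classification. If it were 10%, reported counts of 110 and 125 would represent 110/0.90 = 122 and 125/0.90 = 139, both low. At 30%, they would represent 110/0.70 = 157 and 125/0.70 = 179, both normal. These losses are illustrative, and the actual figure for this handling is unknown. Many outpatients clustering in this band would itself raise suspicion, because true thrombocytopenia is uncommon in a general outpatient population.

The rule should therefore be calibrated before the survey. About 40 to 60 separate volunteers, including people with counts near 150, should each give an EDTA tube counted promptly and a citrate tube handled exactly as planned. The reported citrate value corresponding to an EDTA count of 150 becomes the cutoff, with the calibration scatter carried into the prevalence estimate. If that scatter is too wide, the survey's single tube should become EDTA.

The cutoff will very likely lie below 150, so the uncalibrated rule risks an oversized clinic. Participants at 110 to 125 should remain unclassified until it is measured. Many could prove normal, especially toward the upper end, but the proportion cannot be predicted confidently.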